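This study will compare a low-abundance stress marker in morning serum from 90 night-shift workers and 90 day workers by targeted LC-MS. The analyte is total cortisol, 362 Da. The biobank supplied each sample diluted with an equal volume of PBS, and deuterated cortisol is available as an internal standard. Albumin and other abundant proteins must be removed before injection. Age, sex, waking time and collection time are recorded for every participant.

The diluent matters when acetonitrile is used to separate small proteins from abundant ones. Salt then makes the targets precipitate earlier, which is why that work calls for plain water and about 60% solvent. Cortisol is a small steroid that stays dissolved at high acetonitrile concentrations, so there is no narrow protein solubility window to protect. We will use the PBS-diluted samples as supplied and perform an ordinary protein precipitation.

1. We will randomise samples across batches, balancing the two worker groups and concealing group labels from the analyst.
2. We will add a fixed amount of deuterated cortisol to 100 µL of each diluted sample and let it equilibrate, so that it tracks extraction losses.
3. We will add 300 µL of cold acetonitrile, vortex, and centrifuge at 12,000 × g for 10 minutes.
4. We will evaporate the supernatant and reconstitute it in the starting mobile phase.
5. We will use reversed-phase chromatography, divert the early salt-containing flow to waste, and monitor quantifier and qualifier transitions.
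6. We will prepare calibrators in steroid-stripped serum and dilute them equally with PBS. Assigning their concentrations before dilution will put results directly on the original serum scale.
7. We will assess recovery with spikes made before and after extraction, and assess ion suppression by comparing spiked extracts with standards in clean solvent.
8. We will include blanks and low, middle and high controls in every batch. A batch will be repeated if more than a third of its controls differ from their nominal values by over 15%.
9. We will regress log cortisol concentration on worker group, adjusting for age, sex, collection time and time since waking.

The primary result will be the adjusted ratio of geometric mean concentrations, with its 95% confidence interval.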